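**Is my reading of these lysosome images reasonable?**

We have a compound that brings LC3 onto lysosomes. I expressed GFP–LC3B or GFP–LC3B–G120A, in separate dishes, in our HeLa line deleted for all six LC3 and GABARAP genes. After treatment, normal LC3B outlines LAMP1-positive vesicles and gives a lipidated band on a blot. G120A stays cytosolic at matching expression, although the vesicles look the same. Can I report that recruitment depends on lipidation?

**Best answer:** Yes, your comparison supports that conclusion.

A cytosolic G120A signal can mislead when the host cells make their own lipidated LC3. That untagged pool may be recruited ahead of the mutant, hiding its ability to bind without lipid. In such cells, you would need to examine both reporters in an ATG5 knockout before claiming dependence.

Your line, however, has no endogenous LC3 or GABARAP proteins, and each dish received a single construct. G120A is thus the only family member in its cells. It had the lysosomes to itself and still failed to accumulate, so you do not need another knockout to remove a competitor.

Go ahead with the usual analysis. Count GFP-positive LAMP1 vesicles per cell, subtract the vehicle value for each construct, and compare those increases across independent experiments. Show the expression levels, the lipidated band and the LAMP1 channel, which establishes that the target was present in both sets of dishes. Then state that recruitment by this compound depends on lipidation in this line, and give the genotype.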